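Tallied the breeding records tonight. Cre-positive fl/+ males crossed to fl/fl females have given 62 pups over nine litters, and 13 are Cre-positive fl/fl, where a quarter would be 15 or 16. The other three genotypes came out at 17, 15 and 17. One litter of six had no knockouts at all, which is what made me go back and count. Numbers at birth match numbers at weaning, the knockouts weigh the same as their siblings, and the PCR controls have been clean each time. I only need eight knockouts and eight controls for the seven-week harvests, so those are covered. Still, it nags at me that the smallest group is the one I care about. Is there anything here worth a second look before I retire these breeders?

No, these are normal Mendelian numbers, and you can retire the breeders.

With 62 pups you expect 15.5 per genotype, with a standard deviation of about 3.4, so 13 is well within ordinary variation. Chi-square across the four groups is 0.71 on three degrees of freedom, giving a p value of about 0.87. Some group has to come last, and it will be your favourite about a quarter of the time.

The empty litter is unremarkable too. A litter of six has an 18% chance of containing no knockouts, so seeing one among nine litters is no surprise. With no losses before weaning, normal weights and clean PCR controls, there is nothing to chase.

Go ahead with the seven-week harvests, matching your eight knockouts to controls by sex and litter where you can. You have five to spare. If you'll want the line again, just keep a few young Cre-positive fl/+ males and Cre-negative fl/fl females from these litters as replacements.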